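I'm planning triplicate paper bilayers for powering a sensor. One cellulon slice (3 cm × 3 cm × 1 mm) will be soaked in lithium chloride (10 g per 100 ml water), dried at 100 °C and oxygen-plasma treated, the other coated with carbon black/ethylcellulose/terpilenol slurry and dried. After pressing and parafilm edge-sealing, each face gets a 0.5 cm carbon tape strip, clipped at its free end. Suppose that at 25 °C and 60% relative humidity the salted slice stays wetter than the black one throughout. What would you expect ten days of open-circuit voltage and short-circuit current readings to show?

Lithium chloride takes up water readily at 60% humidity, and your black layer stays drier, so you have a persistent gradient to drive water and ions through charged pores.

I would consider whether the electrodes could make a battery with the damp salt. Sustaining that would need an oxidisable material, and ordinary carbon tape is fairly inert in neutral chloride and identical on both faces. Its surface groups and capacitance could give an initial transient, but are unlikely to supply the roughly 0.9 coulomb needed per microamp over ten days. Metal corrosion could supply that, but your clips sit at the free ends, away from the electrolyte. With dry clips and tape without a foil core, this is an unlikely explanation.

I would expect all three devices to settle at a voltage of consistent polarity, roughly several tenths of a volt, and largely hold it for ten days. Short-circuit current should fall from an initial peak to a smaller, persistent level, roughly in the microamp range, with some drift and more variation between devices than the voltage shows. That would reasonably indicate sustained moisture-driven generation at microwatt power or below, so your sensor will probably need several units and a storage capacitor.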